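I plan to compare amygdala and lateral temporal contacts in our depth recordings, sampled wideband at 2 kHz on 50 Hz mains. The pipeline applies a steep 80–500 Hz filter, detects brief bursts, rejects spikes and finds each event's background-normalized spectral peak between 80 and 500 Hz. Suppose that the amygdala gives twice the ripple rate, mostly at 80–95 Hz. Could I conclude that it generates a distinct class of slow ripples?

Your supposed class would sit against the lowest value that the analysis can return. Whenever a search has a boundary, things lying beyond it tend to be reported at or near that boundary. Brief oscillations can get that far because their spectra are broad enough to reach through even a steep filter.

Here a strong 65 Hz burst can trigger detection, pass spike rejection because it really oscillates, and receive a frequency above 80 Hz. Normalizing to background won't rescue a peak that you never search for. An amygdala rich in gamma could thus give exactly your result with no excess of ripples.

You couldn't draw that conclusion yet, since passing the filter doesn't make an event a ripple. Take one second of unfiltered signal around each detection, compute a Stockwell transform, and read the spectrum at the filtered envelope's maximum. Search from 60 Hz up to 500 Hz, checking that a trough separates the peak from slower activity. Count peaks under 80 Hz as gamma, and check borderline ones against raw cycle spacing. Then compare the regions again, with separate gamma and ripple rates. True slow ripples should stay above 80 Hz when the floor drops.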